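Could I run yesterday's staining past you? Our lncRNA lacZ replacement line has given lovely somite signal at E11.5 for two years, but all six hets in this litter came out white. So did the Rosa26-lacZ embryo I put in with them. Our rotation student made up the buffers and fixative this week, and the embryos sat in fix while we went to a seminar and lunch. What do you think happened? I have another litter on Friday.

My best bet is that overfixation killed the enzyme. The white Rosa26-lacZ embryo points to the procedure rather than your line, and a seminar plus lunch is far longer than the 20 to 30 minutes an E11.5 embryo needs, especially in 4% paraformaldehyde at room temperature. Next would be fixative made too strong, followed by a staining solution with missing X-gal or the wrong pH. Go through the student's calculations together and check the pH of each bottle.

For Friday, make everything fresh. Fix for 20 to 30 minutes on ice in 0.2% glutaraldehyde in PBS with 2 mM MgCl2 and 5 mM EGTA. Wash three times for 15 minutes in phosphate buffer at pH 7.3 to 7.5 with 2 mM MgCl2, 0.02% NP-40 and 0.01% deoxycholate. Stain at 37°C in the dark in that buffer plus 1 mg/ml X-gal and 5 mM each of potassium ferricyanide and ferrocyanide. If you need to step away, leave the embryos in cold wash buffer.

You can separate the causes beforehand with small pieces of tissue from a mouse that expresses Rosa26-lacZ. Fix them briefly in either the student's fixative or a fresh batch, then stain some of each using the student's or fresh solutions. If all four turn blue, the fixation time was to blame. Otherwise, the failures will follow the bad reagent. If even the all-fresh sample stays white, replace the X-gal stock or borrow working solutions.

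Yesterday's embryos are worth a night in fresh stain, since they may still develop if the staining mix was at fault, though inactivated enzyme won't recover.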